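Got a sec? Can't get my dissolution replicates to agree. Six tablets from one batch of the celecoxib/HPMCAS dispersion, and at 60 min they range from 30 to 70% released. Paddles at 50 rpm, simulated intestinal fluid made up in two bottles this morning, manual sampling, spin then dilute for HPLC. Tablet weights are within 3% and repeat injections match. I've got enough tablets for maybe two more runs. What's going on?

My bet is coning or gelled clumps at 50 rpm, but check the bottles before using more tablets.

- If low results track one bottle, compare pH, since HPMCAS is very sensitive to it. Pool the medium next time and verify pH 6.8, or your method's target.
- If low vessels had mounds, use 75 rpm. Persistent gelled cores suggest a disintegration problem, so check hardness.
- If neither fits, suspect particle carryover or celecoxib precipitating during handling. Spin duplicate samples immediately at 37 °C for a fixed time, then dilute straight into methanol.

Run six at 75 rpm with pooled medium, sampling at 15, 30 and 60 minutes, then after 15 minutes at 200 rpm. Convergence implicates mixing, while falling concentrations mean precipitation. If scatter persists, check the remaining tablets for content and crystallinity.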